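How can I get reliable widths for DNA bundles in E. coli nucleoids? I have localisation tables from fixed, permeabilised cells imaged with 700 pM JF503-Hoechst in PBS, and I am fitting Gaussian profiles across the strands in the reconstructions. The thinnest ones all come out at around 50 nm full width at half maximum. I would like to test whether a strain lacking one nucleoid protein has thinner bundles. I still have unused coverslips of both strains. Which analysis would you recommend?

Improve the localisation precision before comparing strains, because your thinnest profiles may be mostly blur. For roughly Gaussian profiles, observed width² ≈ true width² + (2.355σ)², where σ is the localisation precision. When the second term dominates, subtracting it leaves a very uncertain answer.

Your easiest gain is the buffer. People run PAINT in PBS because binding already makes the spots blink and thiols darken many dyes. However, JF503-Hoechst is brighter in Tris with cysteamine (MEA) and binds for a similar time. Expect σ to shrink by about a third, which roughly halves that blur term.

1. Take your spare coverslips, permeabilised in 0.5% Triton X-100 for 45–60 minutes and washed.
2. Dissolve the components fresh to give 100 mM Tris, 100 mM MEA and 10 mM NaCl, and only then set pH 8.0. You can leave out oxygen scavengers.
3. Retitrate the probe from 400 towards 800 pM, keeping spots separate, since overlaps distort widths.
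4. Collect 10,000–15,000 HILO frames of 20–30 ms at 1–5 kW/cm².
5. On one coverslip, image the same cells in both buffers with matching settings and at least three intervening washes. Compare photons per frame and NeNA precision while the data are still unmerged.
6. Make sure that event durations are comparable, as shortening could indicate induced blinking, and that localisations accumulate steadily.
7. Image both strains in the MEA buffer, correct drift and merge consecutive localisations. Fit your profiles and apply the formula with a precision estimate appropriate to the merged data. Report widths close to 2.355σ as unresolved.

Do not pool these results with your PBS widths, because the difference in blur could look like a biological effect. Also, the recipes differ in buffer species, pH and salt as well as thiol, so you would need a matched MEA-free control to credit MEA itself.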